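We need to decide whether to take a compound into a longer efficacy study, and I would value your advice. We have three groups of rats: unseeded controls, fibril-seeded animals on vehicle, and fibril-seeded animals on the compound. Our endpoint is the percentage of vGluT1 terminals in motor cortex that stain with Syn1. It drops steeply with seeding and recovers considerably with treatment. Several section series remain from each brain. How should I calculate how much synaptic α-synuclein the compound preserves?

First establish how much was lost. Syn1 binds residues 91–99, beside the fibril core, and aggregation may make that stretch inaccessible. Your vehicle group could look more depleted than it is, and a compound that merely exposes the epitope could appear to preserve protein.

1. Add an antibody to a distant, C-terminal epitope, such as Syn9027 (residues 130–140). This matters most. Verify both antibodies on knockout tissue if you can.
2. Stain adjacent series from every rat, each with vGluT1 and one antibody. Keeping them apart prevents cross-detection of primaries from the same host.
3. Confirm pathology with pSer129 on a third series, where it cannot compete with the C-terminal antibody. Removing pSer129-positive terminals will not rule out masking.
4. Segment on vGluT1 only. Record background-subtracted intensity, and count terminal density to detect loss of the terminals themselves.
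5. Derive each antibody's cutoff from its own negative control and use it for all three groups.
6. Average within rats. For each antibody and seeded group, report the positive fraction and calculate intensity loss as 100 × (1 − seeded mean / unseeded mean). Vehicle loss minus compound loss gives the benefit in percentage points.
7. Check that the antibodies label similar fractions in unseeded rats, since a mismatch suggests unequal sensitivity. Repeat the counts with higher and lower cutoffs.

Base your decision on intensity, quoting both estimates. Slight brightening can lift many terminals over a cutoff, making your present endpoint look dramatic. A benefit with both antibodies supports going ahead. A benefit with Syn1 alone could reflect reduced masking and does not demonstrate preserved protein.

Evidence for masking is still thin, and affinity could contribute to a disagreement. Truncation can also remove the C-terminal epitope. If your case depends on preserving soluble protein, add biochemical fractionation.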